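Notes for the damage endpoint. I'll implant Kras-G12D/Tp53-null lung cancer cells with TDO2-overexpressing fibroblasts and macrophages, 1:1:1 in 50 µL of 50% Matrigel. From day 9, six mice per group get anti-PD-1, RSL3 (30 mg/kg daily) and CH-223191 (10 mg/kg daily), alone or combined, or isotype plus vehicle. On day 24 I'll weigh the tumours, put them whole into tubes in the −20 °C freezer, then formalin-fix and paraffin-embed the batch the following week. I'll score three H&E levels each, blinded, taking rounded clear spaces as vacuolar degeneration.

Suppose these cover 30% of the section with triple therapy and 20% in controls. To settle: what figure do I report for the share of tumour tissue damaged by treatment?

The tempting calculation is 30% minus 20%, but it depends on the clear spaces having existed in the living tumour. Your tumours will go whole, unfixed and without cryoprotectant into a −20 °C freezer. They will freeze slowly, growing large ice crystals that displace cells and rupture membranes, and the crystals can coarsen during the week of storage. After thawing and fixation, these leave holes and clefts that can closely mimic vacuolar degeneration. This artefact can readily occupy tens of percent of a section, as much as your entire signal, and 20% in controls is itself a warning.

Subtraction would only help if the artefact were equal between groups. Ice formation depends on tumour size, water content, cellularity and necrosis, all of which treatment may change. Smaller treated tumours will freeze differently, and oedematous or dying tissue may develop more holes. A ten-point difference could therefore arise from freezing alone, or freezing could conceal a larger real effect. Blinding and extra levels cannot separate these possibilities.

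Residual Matrigel and entrapped fat, whose lipid dissolves during processing, can also leave pale or empty areas. By day 24 these are probably smaller contributors, and they can usually be recognized and excluded in well-preserved tissue.

You should report no figure for treatment damage from these sections, neither 30% nor the ten-point difference. At most, they show clear-space area in frozen and thawed tissue. Instead, weigh each tumour, slice it to about 3–4 mm and put it straight into ample neutral buffered formalin for 24–48 hours, then hold it in 70% ethanol until batch embedding. Score necrosis and true cytoplasmic vacuolation separately, adding 4-HNE staining if you want supporting evidence of lipid peroxidation. If the tumours are already frozen, their weights remain valid, but the damage endpoint needs freshly fixed tissue.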